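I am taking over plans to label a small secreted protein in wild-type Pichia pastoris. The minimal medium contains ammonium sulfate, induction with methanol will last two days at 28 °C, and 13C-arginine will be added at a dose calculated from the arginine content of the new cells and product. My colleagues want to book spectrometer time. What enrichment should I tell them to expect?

The calculation counts two destinations for a nutrient, in an organism that can both make it and use it in other ways. Whenever that is so, enough to build the cells may be too little to displace their own production, even if that production is under feedback control.

This yeast can make arginine from unlabeled carbon and ammonium, and can break it down too. I therefore suspect lower enrichment than the calculation implies. If I promise full labeling, we could book too little time to see the peaks.

My reason for caution comes from ordinary E. coli in glucose–ammonium medium. There, a budget gives 30–50 mg/L, yet incorporation can stay low up to about 40 mg/L before climbing sigmoidally past 85% at 80–120 mg/L. Diversion is only a suggested explanation, and other labs' results are mixed. I cannot transfer either the curve or its threshold to yeast.

I will give no figure until I have run small cultures at the real density and induction length. I will start with 40, 80, 120 and 160 mg/L, plus the calculated dose and twice that, and measure enrichment by peptide mass spectrometry. If it is still rising, I will extend the range. Then I will choose the lowest dose on the plateau and quote its measured enrichment.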